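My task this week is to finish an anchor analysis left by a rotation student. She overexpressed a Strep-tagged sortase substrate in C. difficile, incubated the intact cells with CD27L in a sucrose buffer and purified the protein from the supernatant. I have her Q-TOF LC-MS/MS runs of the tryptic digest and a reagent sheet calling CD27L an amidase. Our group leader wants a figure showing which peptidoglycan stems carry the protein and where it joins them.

The choice that matters most is where I let the stems begin. An amidase should leave L-Ala first, but annotations may rest on homology alone, and intact cells contain other hydrolases. Anchors prepared this way can start at D-Glu. I could miss that even with a perfect mass match, because a tetrapeptide without its first alanine has the formula of an untrimmed tripeptide.

1. I will list stems with and without position 1. The normal positions are L-Ala, D-Glu, meso-diaminopimelate (mDAP) and D-Ala, with Gly sometimes fourth. Dimers may have neither, either or both stems trimmed.

2. I will end the protein's peptide at the sorting-motif threonine and add 71.0371 Da per Ala, 129.0426 per Glu, 172.0848 per mDAP and 57.0215 per Gly. My leading candidate is positions 2–4 ending in Ala, at +372.164 Da. Next come positions 2–3 at +301.127, the Gly-ended form at +358.149 and the dimer of the first two at +673.292.

3. I will read the order from fragments. Losing 129.043 Da with Ala retained, leaving y ions shifted by 243.122 Da, puts Glu first. Losing 89.048 Da puts Ala at a C terminus. An untrimmed tripeptide should lose 71.037 and 200.080 Da instead. I need several concordant ions that the protein's own residues cannot account for.

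4. I will check the linkages. Threonine-containing y ions carrying only 172.085 Da extra identify attachment through mDAP. If the dimer loses its sole alanine from a C terminus, that supports a 3→3 cross-link.

5. I will compare related species, including coeluting ones. Alanine-free stems would corroborate trimming. Anything about 18 Da heavier that readily sheds the excess may be a water adduct.

If the +372.164 Da species has no usable fragments, I will draw D-Glu first and D-Ala last, marked provisional. The legend will state that stereochemistry is inferred from known wall chemistry.

Evidence for trimming across proteins and strains is thin, so these spectra must decide. I also cannot say whether CD27L or a cellular enzyme makes the cut. Digesting purified, enzyme-free walls would test that.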